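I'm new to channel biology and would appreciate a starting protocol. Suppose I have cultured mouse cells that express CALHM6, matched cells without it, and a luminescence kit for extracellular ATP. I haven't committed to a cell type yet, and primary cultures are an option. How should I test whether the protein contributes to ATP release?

Choose bone marrow-derived macrophages, where there is a working assay. Don't simply borrow the CALHM1 procedure of briefly withdrawing calcium. For reasons still unknown, it detects no release attributable to mouse CALHM6, so a negative would leave your question unanswered.

Put 150,000 resting wild-type or knockout cells in each well of a 48-well plate, in normal calcium-containing medium. Treat half the wells of each genotype with 1 mM ARL 67156 alone, to limit ATP degradation. Treat the rest with that inhibitor plus 50 µg/ml poly(I:C) and 100 ng/ml LPS. After three hours without a medium change, read supernatant ATP against medium-matched nanomolar standards.

Your answer is the amount by which the wild-type increase exceeds the knockout increase. It shows dependence on CALHM6 without identifying the exit route. Measure LDH as well, remembering that lysis too slight to register can still contribute ATP.

Any other cell type would need a pilot against matched cells lacking CALHM6, so begin with the macrophages and the three-hour collection.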